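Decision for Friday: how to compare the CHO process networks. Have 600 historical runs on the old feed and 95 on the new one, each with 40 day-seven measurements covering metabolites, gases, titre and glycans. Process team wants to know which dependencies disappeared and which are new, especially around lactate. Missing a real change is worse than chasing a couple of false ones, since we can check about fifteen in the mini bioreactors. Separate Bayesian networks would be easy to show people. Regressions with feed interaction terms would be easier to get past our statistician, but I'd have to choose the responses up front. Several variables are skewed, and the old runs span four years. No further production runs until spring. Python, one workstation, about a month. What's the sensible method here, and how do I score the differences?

Use the interaction regressions, with each of the 40 variables taking a turn as the response. That avoids choosing up front and tests changes directly, whereas separate Bayesian networks would lose edges simply because 95 runs give less power than 600.

1. Log the skewed concentrations, use log ratios for glycan proportions, and scale both feeds together. Drop variables calculated from others.
2. Adjust for scale, cell line and drift. Compare early with late old runs to see which dependencies move without a feed change.
3. For each response, select predictors by lasso in each feed and take the union, ideally ten or fewer. Refit on all runs in statsmodels with feed, its interactions and HC3 errors.
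4. Score each pair by its larger absolute interaction t statistic, and record how often it makes the top 30 across 500 bootstraps of the whole procedure. Treat this as a ranking, since selection makes the p-values optimistic.
5. Take about ten lactate candidates and the five best others to the mini bioreactors, testing under both feeds.

Show both slopes with intervals, and say "disappeared" only when the new interval excludes a meaningful effect. Repeat with just the latest 150 old runs, favouring hits whose slope differences persist. If collinearity makes rankings unstable, fall back on a fused graphical lasso, available in GGLasso.

If you also show Bayesian networks, score differences in edge frequency across resamples. For lost edges, bootstrap both feeds at full size, since downsampling hides real losses. For new edges, compare new-feed bootstraps with old-feed subsets of 95, which costs no new-feed power. These scores are heuristic, so check them on simulations with your sizes and skew.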